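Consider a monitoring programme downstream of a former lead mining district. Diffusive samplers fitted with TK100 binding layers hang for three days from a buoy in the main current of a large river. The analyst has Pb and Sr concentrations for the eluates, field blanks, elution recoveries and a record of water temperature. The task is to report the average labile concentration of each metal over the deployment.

Before converting uptake to concentration, ask whether the sampler could have altered its surroundings. TK100 gives up protons when it binds cations. In soil, or in a small volume of unbuffered solution, that acid can accumulate. In soil it appears to release sorbed Pb, which is why Pb resupply is judged with Chelex. Here the samplers hang in a large, well-mixed flow that carries the protons away. The standard calculation therefore applies to both metals.

First, obtain the bound mass from M = ce(Vlayer + Veluate)/fe. In this expression, ce is the eluate concentration, the volumes are those of the binding layer and eluate, and fe is the recovery for the metal and fraction analysed. Subtract the field blank mass.

Next, select each metal's diffusion coefficient D for the recorded temperature. Calculate cDGT = MΔg/(DAt), where Δg is the diffusion layer thickness, A is the window area and t is the immersion time.

Report these results as time-averaged labile concentrations. Proton release gives no reason here to add a Chelex deployment or to adjust the Pb figure.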